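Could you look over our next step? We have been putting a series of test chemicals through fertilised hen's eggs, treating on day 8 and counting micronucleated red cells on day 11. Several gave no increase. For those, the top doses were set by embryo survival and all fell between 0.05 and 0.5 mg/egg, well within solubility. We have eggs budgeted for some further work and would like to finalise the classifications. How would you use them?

Use them to retest those chemicals with one application on day 9, at newly determined doses. With survival limiting you to under 1 mg/egg, a harmless-looking smear may only mean that the lethal dose lies below the genotoxic one. Waiting a day can make room for about two to ten times more chemical, enough to uncover some genotoxins.

Put your main effort into new range-finding, since the benefit comes from giving more. For each chemical, go past tenfold its present limit if it will dissolve. One capped at 0.5 mg/egg should therefore be explored beyond 5 mg/egg. Take the highest dose that keeps at least 40% of embryos viable, within the overall ceiling of 100 mg/egg.

For the main experiment, use three or more doses reaching that level, plus solvent and positive controls. Start as many as 18 eggs where you expect deaths. Leave blood collection on day 11, and read six viable eggs per group at 1,000 erythrocytes apiece.

For analysis, replace every count x with √x + √(x+1) and then calculate means. Accept a run only if the solvent mean stays at or below its historical mean plus two standard deviations, and the positive control reaches its historical mean minus two. Treat as a signal either a mean more than four standard deviations above the historical solvent mean or a one-sided umbrella Williams test with P < 0.05. Call it positive once you have confirmed that it lies above the historical range and either follows dose or repeats.

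Don't spend the budget on three consecutive daily applications. They can deliver more in total, but there is no demonstrated gain in detection.

The case for day 9 rests on only a handful of chemicals, so check in each range-finder that survival actually improves. Continue to start new unknowns on day 8, and leave any clear positives as they are.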